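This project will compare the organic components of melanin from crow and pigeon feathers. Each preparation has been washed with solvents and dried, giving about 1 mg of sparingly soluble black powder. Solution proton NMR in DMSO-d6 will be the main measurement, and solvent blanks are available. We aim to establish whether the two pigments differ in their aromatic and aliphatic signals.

Peaks will enter the comparison only if they survive repeated extraction and diffuse slowly in DOSY. Blank correction alone would miss loosely bound compounds, which are overrepresented when little pigment dissolves.

Each pellet will undergo four successive 48-hour extractions in 0.7 mL of fresh DMSO-d6, with very slow stirring and no sonication. Centrifuged extracts will receive identical water-suppressed acquisitions, provisionally of 8,000 scans.

Aromatic signals will get particular scrutiny because neuromelanin's 7.2 ppm peak washes out. Feather pigment may behave differently, so we will judge each peak by comparing the first and last extracts.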